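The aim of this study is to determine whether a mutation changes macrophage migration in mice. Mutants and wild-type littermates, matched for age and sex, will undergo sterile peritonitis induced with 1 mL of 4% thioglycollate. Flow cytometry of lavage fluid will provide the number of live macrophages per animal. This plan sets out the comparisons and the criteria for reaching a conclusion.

The customary first step is to compare day-4 totals, but that can miss a real defect entirely. At steady state, the total equals influx divided by the per-cell loss rate, so slowing both equally leaves it untouched. Such cancellation is plausible but unproven, and its frequency is unknown. We will therefore test movement in two further ways.

First, each genotype will be randomized on day 4 to intraperitoneal LPS (1.25 µg in 250 µL) or PBS, with lavage four hours afterward. The LPS batch must have clearly reduced wild-type counts in a pilot. Log counts will be modeled on genotype, treatment and their interaction. The exponentiated interaction, Q, is mutant retention relative to wild-type retention, and values above 1 suggest impaired exit.

Second, irrespective of any count, LPS-unexposed macrophages will be tested in transwells, with basal and MCP-1-stimulated migration analyzed separately.

Migration will be declared altered if Q's interval excludes 1 and the transwell agrees. Declaring it normal requires both assays to meet prespecified equivalence margins. Other outcomes will be labeled inconclusive or assay-specific.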